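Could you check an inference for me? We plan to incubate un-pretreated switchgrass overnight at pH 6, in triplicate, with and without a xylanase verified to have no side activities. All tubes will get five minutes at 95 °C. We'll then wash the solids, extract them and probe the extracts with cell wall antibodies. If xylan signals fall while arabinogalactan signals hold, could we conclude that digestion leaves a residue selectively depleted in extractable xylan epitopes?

Most people would first suspect a contaminating enzyme, but your preparation has been cleared of that. I paused longer over reading heated material as though it were fresh. Heat can remove a mixture's fragile members while the bulk looks unchanged. In methylation sequencing, for instance, the hotter routine for separating long DNA strands yields less usable material, probably because strands break.

To mislead you, though, heat must alter the fraction that you measure. In raw grass digests it is the liquid that suffers, losing much of its arabinogalactan and rhamnogalacturonan-I signal, probably as protein-linked glycans precipitate. You are profiling un-pretreated solids, whose profiles barely change with this treatment.

So yes, that conclusion would stand, provided that the xylan decrease exceeds the variation among your triplicates. Keep the five-minute stop, and wash and extract as planned.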